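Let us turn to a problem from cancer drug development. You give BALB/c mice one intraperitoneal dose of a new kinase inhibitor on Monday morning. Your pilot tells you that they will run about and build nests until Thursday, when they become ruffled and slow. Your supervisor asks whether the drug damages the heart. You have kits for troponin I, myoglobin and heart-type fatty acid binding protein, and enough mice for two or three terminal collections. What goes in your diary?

Notice those three quiet days. Heart cells may be leaking throughout much of that time, while the mice look perfectly well. By Thursday the leak may have stopped and the markers cleared, leaving you a sick mouse, a damaged heart and a normal blood result. An hour after dosing, meanwhile, damage may not have begun.

So write down Tuesday and Wednesday mornings, at 24 and 48 hours. Why both? Laboratories disagree about whether troponin fades after 36 hours or lasts through 48. If you can manage a third collection, choose Monday afternoon, at six to eight hours. Thursday comes only after those.

Each time, bleed vehicle controls identically, and keep the needle out of the heart. Believe troponin most, because skeletal muscle also supplies the other two.

Will the pathologist rescue you if you mistime things? Do not count on it. Light microscopy can look normal even while markers are high, so put some heart in glutaraldehyde for electron microscopy.

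Finally, this schedule has a narrow evidence base. Test it with a time course for your own drug.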